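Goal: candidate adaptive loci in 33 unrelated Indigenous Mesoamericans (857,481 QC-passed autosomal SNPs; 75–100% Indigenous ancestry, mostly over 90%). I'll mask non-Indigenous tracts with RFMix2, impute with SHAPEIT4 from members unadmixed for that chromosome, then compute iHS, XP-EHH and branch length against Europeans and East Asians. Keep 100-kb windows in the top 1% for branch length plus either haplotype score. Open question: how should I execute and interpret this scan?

Run the scan as planned and treat the retained windows as ranked candidates for selection. Phase before RFMix2, polarise alleles, standardise iHS within derived-frequency bins and XP-EHH genome-wide, and rank windows against others with similar SNP counts. Merge adjacent hits, then annotate genes.

Imputing from a small donor pool could inflate haplotype sharing, but most individuals need under 10% replaced, so it is unlikely to drive the ranking. Report each hit's masked fraction alongside its scores. Branch length captures lineage-specific frequency change, and the haplotype scores add evidence of recent sweeps. Because drift also produces outliers and a top 1% always exists, these ranks prioritise loci without proving adaptation.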